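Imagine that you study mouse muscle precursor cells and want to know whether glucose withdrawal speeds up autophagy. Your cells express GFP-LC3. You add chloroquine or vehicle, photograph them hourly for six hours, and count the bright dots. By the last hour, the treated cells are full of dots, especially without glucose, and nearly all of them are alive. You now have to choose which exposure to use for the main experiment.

Calling the whole six-hour increase flux could overstate autophagy and even create a false glucose effect. Chloroquine can drive LC3 onto membranes other than autophagosomes, and living cells display those dots perfectly well.

So how do we find a defensible exposure? We repeat the pilot, in both media, adding matched cells that carry GFP-LC3 but cannot build autophagosomes. A FIP200 knockout is a candidate, provided you verify that it retains no substantial autophagy. For each line and time, subtract the average vehicle count from the average chloroquine count, and plot the result.

Now read the two curves. The normal cells open your window when their curve rises reproducibly above zero and a separate check shows impaired lysosomes. The knockout closes it when its curve leaves zero. Dying cells or saturated counts close it sooner.

Work at a single time inside the window for both media, although degradation may not have stopped entirely. Measure the knockout at that very time, and make sure its confidence interval excludes an effect that could change your answer. Without a window, you need another dose or blocker.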